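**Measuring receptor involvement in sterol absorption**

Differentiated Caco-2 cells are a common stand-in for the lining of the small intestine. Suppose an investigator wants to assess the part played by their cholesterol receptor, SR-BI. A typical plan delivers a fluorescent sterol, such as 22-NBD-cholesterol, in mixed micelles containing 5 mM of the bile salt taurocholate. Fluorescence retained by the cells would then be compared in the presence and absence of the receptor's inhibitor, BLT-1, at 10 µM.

Select 21-methylpyrenyl-cholesterol as the tracer before considering sample size. In this Caco-2 system, BLT-1 more than halves entry of the pyrene probe, whereas NBD enters undiminished. Replication cannot recover an effect that the tracer does not register, and a steady NBD signal is no basis for excluding SR-BI.

Apply the probe at 5 µM, with and without inhibitor. Rinse with buffer containing 2 mm of depth over the cells and 2 mM taurocholate, then dissolve them in 0.5% SDS. Excite at 330 nm and measure at 400 nm against lysate-based standards. Calculate replicates from the resulting difference and variance.

Experience with NBD is mixed across laboratories. Ezetimibe, which inhibits the transporter NPC1L1, can lower its uptake in Caco-2 cells at about 50–100 µM. Test ezetimibe and knockdown of either protein before adopting NBD as a passive control.

Students often ask, "What makes the probes differ, and would another explanation change the advice?" The pyrene probe probably enters partly through SR-BI, but BLT-1 could have a second target. That affects interpretation, while the choice of tracer stands. Measure with pyrene, and credit SR-BI if knocking it down shrinks the inhibitor's effect.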